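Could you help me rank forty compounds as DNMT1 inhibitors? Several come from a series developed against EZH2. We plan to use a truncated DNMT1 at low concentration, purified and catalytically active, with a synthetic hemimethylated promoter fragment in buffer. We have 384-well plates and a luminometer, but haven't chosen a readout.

A shortened protein gives me pause, because removing one part can disable several functions and confuse what a result means. Shuffling a simulated neural network's connections does something comparable, erasing learned wiring while probably destabilising activity too. In cells, scarce, truncated DNMT1 probably recruits repressors poorly, and EZH2 inhibitors can raise a methylated reporter roughly tenfold without demethylating it.

That confusion requires chromatin, repressors and a gene being expressed. Your wells contain purified enzyme and naked DNA, so there is no silencing to weaken.

Use an ordinary luminescent methyltransferase assay that detects the reaction product S-adenosylhomocysteine. Stay in the linear range, include the usual vehicle, no-enzyme and detection-interference controls, and rank the compounds by their dose-response curves.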